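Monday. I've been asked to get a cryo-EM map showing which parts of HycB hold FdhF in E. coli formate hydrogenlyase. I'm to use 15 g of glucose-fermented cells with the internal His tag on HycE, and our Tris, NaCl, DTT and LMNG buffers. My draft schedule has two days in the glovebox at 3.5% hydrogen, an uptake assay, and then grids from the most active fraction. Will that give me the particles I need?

It won't. That schedule produces a very active hydrogenase with practically no FdhF on it, and I can't classify my way to a subunit that isn't there. Picking the most active fraction tells me nothing about whether I've kept it. Nor should I count on gentler cell breakage, since the loss can survive a change of lysis method.

Purifying in air leaves FdhF on some of the complexes, enough to resolve the contact. I'll pay with an impaired [NiFe] site, uptake around a twentieth of the glovebox level, and more particles missing HycC and HycD. I can afford all of that for a question about HycB.

So I'll keep the buffers and move lysis, extraction and both columns into air. From gel filtration I want the first of the two main peaks. Before freezing, I need an 80 kDa band tracking the Hyc subunits and a mass spectrometry identification. I'll collect enough images to allow for partial occupancy and label the model as air-exposed.

I'm cancelling the glovebox booking.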